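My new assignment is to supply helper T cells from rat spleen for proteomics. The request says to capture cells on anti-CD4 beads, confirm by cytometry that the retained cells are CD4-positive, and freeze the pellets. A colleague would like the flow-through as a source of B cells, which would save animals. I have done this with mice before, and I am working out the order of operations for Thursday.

I cannot use that split, because it would compromise both samples. In the rat, CD4 is also on most marginal zone B cells, and nearly half have about as much as T cells. My mouse preparations never faced this. The beads should pull down many of these B cells, adding their proteins to my pellet, and a CD4 purity check would count them as successes. My colleague would get the follicular cells but might lose half or more of the marginal zone population.

I will divide the suspension first. From my share, I will sort cells positive for both CD3 and CD4 and negative for CD11b/c. From the other share, I will remove cells with anti-CD3 and anti-CD11b/c, using no anti-CD4.

Bead capture of these B cells is an inference from staining, so I will check a small aliquot for CD45RA-positive, HIS57-bright cells in the CD4-bound fraction. For my colleague's preparation, I will calculate output count over input count separately for marginal zone and follicular cells. Those recoveries should be similar.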